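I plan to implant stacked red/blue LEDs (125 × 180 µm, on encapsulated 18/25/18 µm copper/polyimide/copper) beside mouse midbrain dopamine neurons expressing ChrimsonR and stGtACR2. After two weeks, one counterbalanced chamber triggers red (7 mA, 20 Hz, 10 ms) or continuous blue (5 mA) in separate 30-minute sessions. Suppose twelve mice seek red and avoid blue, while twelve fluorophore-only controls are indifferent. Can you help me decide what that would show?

Continuous blue at 5 mA draws roughly 15 mW, so local warming deserves a thought. However, your controls receive the same heat, visible light and implant, and their indifference argues against any of these driving the choice. Blue also excites ChrimsonR somewhat, but that should favour approach, as red does, so it would tend to weaken the avoidance. Counterbalancing takes care of chamber bias.

The result would show opsin-dependent, bidirectional control of place preference in the same mice with one implant. Activating these dopamine neurons through ChrimsonR is rewarding, while engaging stGtACR2 is aversive, as expected from suppressing their firing.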